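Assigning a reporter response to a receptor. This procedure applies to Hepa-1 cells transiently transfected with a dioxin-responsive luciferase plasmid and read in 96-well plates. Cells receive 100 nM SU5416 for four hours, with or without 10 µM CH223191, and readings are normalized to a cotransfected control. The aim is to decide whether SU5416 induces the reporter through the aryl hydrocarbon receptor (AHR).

The usual approach treats any signal surviving excess antagonist as AHR-independent. However, SU5416 requires AHR yet largely escapes CH223191, so expect readings near agonist alone. The evidence is thin and labs differ, so verify this locally.

1. Map dose and time first, because 100 nM may saturate and the response can fade by 24 hours.
2. Titrate antagonist against SU5416 and 1 nM TCDD in parallel, because blockade is ligand-selective. Troubleshoot if TCDD escapes.
3. Titrate SU5416 to below its EC50, with and without 10 µM antagonist. Inhibition only at low doses suggests competition, whereas little shift throughout suggests selectivity.
4. Compute retention as (combination − antagonist alone) / (agonist alone − vehicle), which corrects both baselines.
5. Use about 16 × (SD / difference)² independent replicates per group for 80% power at 5% significance, or report a confidence interval, since small drops are easily missed.
6. If blockade is weak, compare AHR-deficient with wild-type or restored cells, since this tests dependence directly. Confirm with ARNT-deficient cells or competitive binding.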